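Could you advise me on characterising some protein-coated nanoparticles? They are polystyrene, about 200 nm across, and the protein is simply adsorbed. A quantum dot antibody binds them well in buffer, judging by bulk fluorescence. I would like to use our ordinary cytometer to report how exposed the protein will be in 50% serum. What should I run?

The usual approach is to stain in buffer and dilute to single events, but that can overstate exposure ten- to twentyfold and buries such small particles in noise. In your serum, expect about 5–20% of buffer fluorescence even after removing free target, probably because weakly associated proteins shield it.

Start near 10¹¹ particles/mL, so that many contribute to each event, and increase until scatter separates from probe-only medium. Hold concentration and settings steady. Make sure 5% of your buffer signal would still be visible.

Run antibody titrations in both buffer and target-depleted 50% serum, mixing for an hour at 37 °C. Acquire without washing, subtract background and report the ratio of plateau means.

Then add two tubes. Give one serum, a wash and buffer staining, to see whether the epitopes remain. Give the other buffer staining, a wash and serum, to reveal optical losses. If both stay bright and an assay confirms depletion, serum is restricting access. Few targets underlie my estimate, so trust your measured ratio over it.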